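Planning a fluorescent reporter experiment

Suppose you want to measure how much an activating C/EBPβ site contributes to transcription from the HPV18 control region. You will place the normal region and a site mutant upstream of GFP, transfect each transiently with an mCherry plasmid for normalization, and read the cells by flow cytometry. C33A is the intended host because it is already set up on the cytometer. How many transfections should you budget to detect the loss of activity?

The budget depends on how strongly the host cells reveal the site. In transient reporter assays, mutating this site lowers activity about fourfold in HeLa but does little or nothing in C33A. The equivalent site in HPV33 behaves the same way. Counting more cells will sharpen the measurement without enlarging the effect, so a design that assumes a typical drop can use up its replicates and leave a working site looking inactive. Laboratories do not all obtain the same contrast, and you should establish it in your own cultures first.

1. Plate HeLa alongside C33A, and include primary keratinocytes if you can obtain them.
2. Transfect each cell type with the wild-type and mutant reporters. If available, add a known activating-site mutant and its wild-type partner as a positive control.
3. Perform about three independent transfections, handling the cell types side by side each time.
4. Gate on transfected cells, subtract background, and normalize GFP to mCherry.
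5. Divide the mutant value by the wild-type value within each cell type and transfection. A ratio near 0.25 is a fourfold drop, and a ratio near 1 means little change.
6. Use these ratios and their scatter to set the number of replicates.

Two tempting controls cannot replace this comparison. Overexpressed LAP, an activating form of C/EBPβ, stimulates the HPV33 promoter even in C33A. Mutating a repressive HPV33 site also still raises activity there. A line can therefore pass both checks while barely registering the activating site. If you later move to another site or factor, compare cell types afresh, since HeLa will not necessarily suit it.

If the mutation lowers GFP in your C33A cultures, keep them and budget for the drop you see. If it does so only in HeLa, book the cytometer for HeLa and report the site's function as dependent on cell type.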